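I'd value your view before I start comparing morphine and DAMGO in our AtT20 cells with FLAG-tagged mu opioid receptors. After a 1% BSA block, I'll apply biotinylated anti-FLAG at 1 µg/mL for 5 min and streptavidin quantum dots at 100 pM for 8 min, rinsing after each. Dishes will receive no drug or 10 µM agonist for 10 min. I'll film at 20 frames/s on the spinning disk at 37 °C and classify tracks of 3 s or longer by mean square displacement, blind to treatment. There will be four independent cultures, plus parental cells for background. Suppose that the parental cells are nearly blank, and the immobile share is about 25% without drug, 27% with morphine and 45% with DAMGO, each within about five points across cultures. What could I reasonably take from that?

Each dot reports the movement of a receptor through an antibody on its extracellular tag, and the nearly blank parental cells tell you that the labelling is specific. I do wonder whether a bulky dot or a bivalent antibody could stall some receptors. But membrane drag largely sets their diffusion, and brief labelling with 100 pM dots should be sparse. More decisively, every dish gets the same label, with the excess rinsed away. Any hindrance or crosslinking might contribute to the 25% baseline, but it is a poor explanation for an extra 20 points with just one agonist.

That rise is about four times your spread across cultures, and it was scored blind, whereas morphine's two points sit well within the spread. The pattern also fits DAMGO's stronger recruitment of arrestin and clathrin machinery, although tracking alone doesn't identify what holds the receptors.

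So you could reasonably conclude that 10 minutes of 10 µM DAMGO nearly doubles the immobile share of labelled receptors, while the same morphine exposure produces no detectable change.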